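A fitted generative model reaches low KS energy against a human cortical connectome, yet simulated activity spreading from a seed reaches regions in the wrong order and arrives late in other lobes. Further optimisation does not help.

The model has most likely reproduced the connectome's statistics while putting the long edges in the wrong places. KS energy usually compares distributions of degree, clustering, betweenness and edge length, without asking which region connects to which. It reacts most to short edges, probably because they close the triangles behind clustering, while long edges do more to determine which regions are hubs. A low energy therefore mainly reflects short-range structure. Late arrival in other lobes points to missing or misplaced long connections, and further optimisation of that score has little reason to recover them.

First run the same simulation on the empirical network, with identical node order, density, weighting and conduction speed. If the model is binary, binarise the real network too. If spreading also goes wrong there, look at the lost weights, the dynamics or the tractography before changing the wiring rule.

Otherwise, compare edge counts between each pair of lobes, edge recovery split at roughly 30 and 90 mm, and shortest paths from the seed. Then transplant the real long edges into the synthetic network, removing others to preserve density, and use random edges of similar length as a control. If both restore timing, you lacked shortcuts. If only the real edges restore the order, their placement matters. If neither helps, correlate degree region by region and inspect the seed's immediate neighbours, because misplaced hubs or wrong first steps can reroute the whole spread.

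For missing shortcuts, try a gentler distance penalty, such as a power law in place of an exponential, or a separate long-range rule. Misplaced edges or hubs are harder to fix, since even microstructural or gene expression similarity barely distinguishes connected from unconnected distant regions within a hemisphere. Check whether a rule's most probable long edges exist more often than random ones of similar length. If not, change the rule, as a new objective alone is unlikely to help. If so, refit with an objective that includes regional degree and edge recovery within distance bins. Judge it by arrival-time error and rank correlation for seeds not used in fitting, across a few dozen generated networks, with a distance-only model as the baseline.

If accurate spreading is the main goal, fix the empirical long-range backbone and grow the rest around it, reporting that those connections were supplied to the model.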